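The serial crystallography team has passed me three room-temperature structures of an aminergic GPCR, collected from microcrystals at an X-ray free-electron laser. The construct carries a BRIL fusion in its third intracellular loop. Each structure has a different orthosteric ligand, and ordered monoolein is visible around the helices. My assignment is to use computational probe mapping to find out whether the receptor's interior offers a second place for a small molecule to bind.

Suppose nothing outside the orthosteric site collects 16 FTMap clusters. It would be tempting to report that there is no second pocket, and I would have no grounds for it. That druggability benchmark belongs to soluble proteins. Applied to GPCRs, it can discard well over a third of real interior allosteric sites, some with only about seven clusters at their strongest spot. Changing the X-ray source does nothing about pockets competing for a fixed supply of probes. The useful question is which pockets lead within each structure.

So my order of work is as follows.

1. I remove BRIL and all nonprotein molecules, then complete any missing side chains, so that the probes explore real cavities in the seven helices.
2. I submit all three bundles, and any other structures of this receptor, to FTMap and FTSite. The latter pools nearby hot spots and scores contacts, so it can catch what FTMap underrates.
3. I accept anything in either program's first three places, remembering that FTMap numbers from zero. One structure suffices, as conformation can change a count twofold.
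4. For the remainder, I combine counts from hot spots about 5 Å apart or less in the same cavity and accept pockets that rise into the first three. This rests on isolated examples, so I mark those entries.
5. I put the ligands and monoolein back to label orthosteric and lipid sites, then prioritize the rest by count without inventing a new minimum.
6. I try the whole procedure on relatives solved with modulators. Unless a retained hot spot falls within 5 Å of each deleted modulator, I allow more ranks for the family.

My report will promise no potency, since nobody knows how often passing pockets are false leads. It will also say that modulator-free structures may hide pockets, and that the lipid-facing surface cannot be judged this way.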